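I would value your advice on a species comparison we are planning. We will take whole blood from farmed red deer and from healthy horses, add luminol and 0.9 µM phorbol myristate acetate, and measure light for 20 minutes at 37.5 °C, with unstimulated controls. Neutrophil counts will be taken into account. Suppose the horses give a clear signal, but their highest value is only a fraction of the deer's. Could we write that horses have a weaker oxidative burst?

The natural first move is to divide one maximum by the other, but that ratio could compare a deer's peak with a horse's early rise. Deer are reported to peak at 10–15 minutes. Under your conditions, blood from equine patients, mainly warmbloods with gastric ulcers, peaks at around 50–60 minutes, and that is the best starting estimate for your healthy animals. A signal clearly above the control at 20 minutes shows that the horses respond, but it does not show how high they go.

I would read the first few animals of each species every 5 minutes for 90–120 minutes, keeping the tubes dark and warm between readings. From those curves, pick a duration that takes even the slowest past a clear decline. Then compare control-subtracted peak heights and areas, and report time to peak separately.

If the horses do peak later, describe that as a finding under your protocol, since dose or handling might contribute. Plan on 90 minutes, and do not call the burst weaker until you have seen both species' curves come down.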